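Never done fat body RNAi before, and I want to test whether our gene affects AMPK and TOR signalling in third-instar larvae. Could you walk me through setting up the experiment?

1. Cross r4-Gal4 virgins to your RNAi line and a background-matched control hairpin at 25°C. Cg-Gal4 also works but includes haemocytes.
2. Collect eggs for four hours and transfer 40 first instars per vial, with four vials per genotype.
3. Take feeding third instars around 90 hours after laying, matching by stage if knockdown delays development. Wandering larvae have stopped feeding, which alters both pathways.
4. Dissect ten fat bodies per sample in cold PBS, straight from food, and boil promptly in SDS buffer with phosphatase inhibitors.
5. Blot for phospho-AMPK (Thr172 antibody) and Drosophila phospho-S6K (Thr398), against totals or a loading control. Include controls starved for four hours, which should lose phospho-S6K.
6. Check knockdown by fat body qPCR, and confirm any effect with a second hairpin.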